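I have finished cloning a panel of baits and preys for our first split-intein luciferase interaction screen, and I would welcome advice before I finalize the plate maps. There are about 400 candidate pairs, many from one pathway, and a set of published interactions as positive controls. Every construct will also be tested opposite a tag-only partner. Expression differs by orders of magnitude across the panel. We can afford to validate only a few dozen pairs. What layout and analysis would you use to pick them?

Background in these screens can rise much less than proportionally with the product of the bait and prey tag-only signals. Call those signals B and P, and the pair's signal S. Ranking by S rewards abundance, while ranking by S/(B × P) can overcorrect so much that little is gained. You therefore need to measure the actual relationship, and that starts with the plate maps.

1. Set aside wells for around 80 presumed negatives, plus some extras to withhold for checking. Make them by recombining baits and preys into implausible pairs, adding unrelated proteins because your panel shares a pathway. They must span the candidates' range of B × P.
2. Read the negatives, candidates, positives and every tag-only control in one experiment.
3. Fit log S = α + β·log(B × P) with base-ten logarithms, using only the calibration negatives. Estimate both coefficients from this run. Including candidates would risk treating real binding as background.
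4. Give every pair the score log S − α − β·log(B × P), and sort in descending order. A pair at zero matches expected background, and a pair at one is ten times brighter.
5. Place the cutoff at the 95th percentile of negative scores, accepting that about one non-interactor in twenty will pass.
6. Plot negative scores against log(B × P) and look for a tight, horizontal band without a bend. Pay particular attention to the withheld pairs, since the fitted ones have zero slope by construction. Flag candidates beyond the range the negatives cover.
7. Compare raw, divided and fitted scores on the positives and withheld negatives, using ROC area and sensitivity at high specificity. Support for the correction comes from a narrow set of conditions, so this check matters. With β close to one, division will do about as well.

Expect a strict cutoff to miss perhaps half of real interactions. Other tag orientations may recover some of them.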